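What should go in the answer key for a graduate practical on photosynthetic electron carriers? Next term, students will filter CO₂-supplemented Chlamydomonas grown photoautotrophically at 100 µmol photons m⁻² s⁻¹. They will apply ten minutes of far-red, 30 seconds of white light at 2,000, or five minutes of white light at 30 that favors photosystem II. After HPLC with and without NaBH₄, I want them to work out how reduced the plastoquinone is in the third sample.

The customary key sets far-red to 0% and intense light to 100%, but treating those as bounds would penalize correct work. In the strain where this is known, grown and filtered as you describe, your gentle treatment leaves roughly two-thirds of all plastoquinone reduced. The intense one leaves nearer half, even when DBMIB prevents plastoquinol oxidation.

Before term, put each replicate culture on two filters, handled for the same time, and compare those treatments. If gentle light consistently gives more reduction, the reference isn't your strain's upper limit either.

As a first remedy, try asking for F, the plastoquinol peak without NaBH₄ divided by the peak with 5 mM NaBH₄. Ask next for the uncapped index, 100 × (F − F_far-red)/(F_intense − F_far-red).

Why would weaker light do more? Exchange between photosynthetically active and stored plastoquinone during illumination is the likely explanation, although the samples might instead begin with different amounts of stored plastoquinol. Your marking doesn't depend on which is right. Give full credit for correctly calculated answers above 100%.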